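**Choosing a lysis dose**

Driving a process harder raises its output only up to a point. Geneticists who expand repeated genes in yeast, by nicking the DNA at both flanks, can gain more copies from one strong and one moderate nick than from two strong ones. Breaks arriving together may hinder the repair that adds copies.

*Worked case.*

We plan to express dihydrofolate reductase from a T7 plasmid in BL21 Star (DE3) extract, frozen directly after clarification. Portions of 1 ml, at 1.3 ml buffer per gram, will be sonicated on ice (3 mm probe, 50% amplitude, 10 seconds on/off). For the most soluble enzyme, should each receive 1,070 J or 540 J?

The options differ only in force, and added force can favour processes that compete with the wanted one. The larger dose resembles the two strong nicks, in pattern if not mechanism: it does more to the cells and returns less protein. Choosing it for completeness would cost enzyme.

Use 540 J/ml, the known optimum for this setup, and freeze as intended. That shortcut is conditional on the dose. At 1,070 J/ml, even T7 expression benefits from run-off, in which clarified extract spends an hour at 37°C and is centrifuged again at 12,000 × g for 10 minutes at 4°C. Recovery can be incomplete, so reserve this for batches that have been over-sonicated.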